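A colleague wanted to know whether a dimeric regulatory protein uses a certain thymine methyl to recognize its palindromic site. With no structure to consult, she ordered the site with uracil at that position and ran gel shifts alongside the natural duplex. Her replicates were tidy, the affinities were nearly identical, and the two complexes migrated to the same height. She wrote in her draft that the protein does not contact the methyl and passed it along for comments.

The measurements support a narrower statement: the substitution has little net effect on affinity, and contact remains unresolved. Taking away a methyl can let a protein distort the DNA and possibly make up the lost energy elsewhere. Matching band positions cannot exclude such local distortion. I recommend the following work.

1. Obtain duplexes of about 60 base pairs with T:A, U:A, C:G and 5-methyl-C:G at the position. Alter just one half-site, keeping the other as an internal control. The cytosine pair is the crucial addition, because it tests the same methyl on a different base.

2. Determine all four affinities in replicate. If weak complexes fall apart in the gel, use competition against the labeled natural duplex.

3. Compare RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)] with replicate error. RT is 0.59 kcal/mol at 25 °C.

4. Label one end of one strand, and digest the thymine, uracil and methylcytosine duplexes with DNase I, both alone and with saturating protein. Read the free lanes first for effects of the substitution itself. Differences confined to the bound lanes indicate an altered complex, while protection of the untouched half-site confirms occupancy.

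5. Weigh the results together. If methylating cytosine restores binding with a normal footprint, recognition is supported despite the uracil result. If the uracil footprint changes, its Kd cannot isolate the methyl's native contribution. If neither pair differs, binding remains specific and the footprints agree, an important contact is unlikely. If both cytosine duplexes lose specific binding, failed rescue settles nothing, since the swap changes other groups too.

The evidence for this problem is narrow, its frequency is unknown, and compensation is inferred, so her first reading may yet hold. The revision should also acknowledge that DNase I neither identifies a distortion nor detects every one, and that rescue can reflect DNA shape, particularly near the site's center.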